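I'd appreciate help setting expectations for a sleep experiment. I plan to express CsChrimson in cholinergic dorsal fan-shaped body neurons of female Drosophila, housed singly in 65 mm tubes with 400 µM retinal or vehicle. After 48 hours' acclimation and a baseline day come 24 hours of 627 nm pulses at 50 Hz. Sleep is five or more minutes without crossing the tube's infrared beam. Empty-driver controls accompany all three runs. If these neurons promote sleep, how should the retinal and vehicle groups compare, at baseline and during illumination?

CsChrimson needs retinal and red light to work well, so neither group should be appreciably stimulated at baseline, provided ambient light is dim. Could stationary grooming or feeding pass for sleep? A single beam does overestimate sleep, but ordinary bouts are mostly shorter than five minutes and occur in both groups. Faking a large increase would require stimulation itself to hold awake flies in place. That bears on proving sleep from inactivity, but it doesn't alter your prediction, since real sleep also stops beam crossings.

Expect similar baselines, then more sleep and probably longer bouts in illuminated retinal-fed flies, most visibly in daytime. Vehicle-fed flies should change much less, roughly like the empty-driver controls.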